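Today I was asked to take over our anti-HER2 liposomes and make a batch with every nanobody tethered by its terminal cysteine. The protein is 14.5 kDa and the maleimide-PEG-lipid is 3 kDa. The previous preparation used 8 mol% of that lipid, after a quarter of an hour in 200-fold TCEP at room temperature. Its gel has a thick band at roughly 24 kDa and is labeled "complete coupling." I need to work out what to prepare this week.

A band moves up because each available thiol can pick up a PEG-lipid that stays attached in SDS. I should therefore see 17.5 kDa for one tether. Instead I have (24 − 14.5) / 3, or about three, and the band is too light for a 29 kDa dimer. I would have trusted the core disulfide to survive, but opening it supplies exactly the two missing thiols. "Complete" only tells me that the free protein is gone.

I need gentler reduction and a sparser reactive surface. I will have spin columns ready and compare 5 minutes at room temperature and 15 on ice against the old treatment. Each goes onto both the old liposomes and new ones with 4 mol% maleimide-lipid, topped up to the same total with methoxy-PEG-lipid.

I will load the gel after quenching but before dialysis, looking for little free nanobody and mostly 17.5 kDa conjugate. That shift would support my explanation, though it cannot identify the attachment sites. Binding is a separate question, so I also need HER2-positive cells, negative cells and free nanobody as competitor.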